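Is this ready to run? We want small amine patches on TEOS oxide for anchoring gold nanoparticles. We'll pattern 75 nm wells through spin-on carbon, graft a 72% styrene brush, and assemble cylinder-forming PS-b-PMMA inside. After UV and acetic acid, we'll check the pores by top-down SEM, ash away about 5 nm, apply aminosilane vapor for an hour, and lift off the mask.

Not quite, and the reason starts with your wells being built from two materials that receive the same finish. Identical processing can leave them attracting opposite ends of a molecule. The structure then has one arrangement along the sides and another across the bottom, and a view from above shows only the first.

Your silane needs exposed oxide. If the pores end in polymer, you will get few anchored particles and probably spend weeks changing the coupling chemistry.

That ending is likely here. Such a brush can make carbon PS-wetting without stopping TEOS from being PMMA-wetting. The brush may be sparser on oxide, though this hasn't been measured. PMMA spreads across the floor, and its PS partners form a plug below the cylinder, tens of nanometers thick and far beyond your ash.

Add a TEM cross-section after the acetic acid. Replace the ash with directional oxygen plasma, running for the measured thickness divided by the in-hole rate, plus overetch. Apply the silane only once a second section shows exposed oxide with the surrounding mask intact.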